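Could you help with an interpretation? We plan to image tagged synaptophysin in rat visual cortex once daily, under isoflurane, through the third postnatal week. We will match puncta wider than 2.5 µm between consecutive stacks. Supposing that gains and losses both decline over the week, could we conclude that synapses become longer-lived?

Your analysis turns every failed match into an event. With many objects, occasional failures can rival the real changes. Tumour mitochondrial sequencing has a comparable problem: low-level artifacts of unknown origin survive the filters and get counted as mutations.

For you, a punctum that relocates would score as both eliminated and formed. In young mouse callosal axons, even large puncta move, split and merge within minutes, and travel declines with age. I suspect the same in rats, so your trend might only reflect puncta settling down.

You couldn't infer longer lifetimes, because daily matching overestimates the turnover of mobile puncta despite a size filter. Report net density change from the daily stacks. At each age, track individuals in stacks taken every 30 seconds for up to 30 minutes, and check whether they travel beyond your matching radius.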